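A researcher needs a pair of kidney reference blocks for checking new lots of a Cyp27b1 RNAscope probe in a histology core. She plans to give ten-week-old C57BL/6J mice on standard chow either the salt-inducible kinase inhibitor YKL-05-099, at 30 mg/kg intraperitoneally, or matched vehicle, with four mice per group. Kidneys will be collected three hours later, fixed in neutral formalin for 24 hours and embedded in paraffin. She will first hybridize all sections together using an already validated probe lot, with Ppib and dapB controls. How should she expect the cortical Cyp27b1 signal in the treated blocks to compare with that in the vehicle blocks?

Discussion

The direction of the effect follows from how the proximal tubule controls vitamin D activation. Salt-inducible kinases phosphorylate CRTC coactivators and keep them out of the nucleus. Parathyroid hormone, acting through cAMP and protein kinase A, inhibits these kinases, freeing CRTCs to join CREB at the renal enhancers of Cyp27b1. YKL-05-099 inhibits the same kinases directly, so it should imitate the hormone and increase transcription.

Exposure and timing come next. This compound is suitable for systemic use in mice, 30 mg/kg is a substantial dose, and the renal cortex is richly perfused. Because the response uses proteins already present, three hours is enough for message to accumulate. RNAscope detects that message, so there is no need to wait for enzyme production.

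Feedback could in principle reverse the result. Rising calcitriol, calcium and FGF23, together with falling parathyroid hormone, all oppose Cyp27b1 expression. Those changes mostly develop after the initial induction, however, and the drug acts downstream of the hormone receptor. They are more likely to shorten the response than to erase it by three hours.

The remaining issue is whether the baseline leaves a visible contrast. Adult mice on standard chow have adequate calcium and vitamin D, so their expression should be low, with ample room to rise. Fixation for 24 hours suits the assay, while the shared run, validated lot, Ppib and dapB already cover technical explanations for a difference. Variation among animals may affect its size, but four per group should suffice for choosing a representative pair.

She should expect clearly stronger cortical Cyp27b1 signal in the treated blocks, with more positive proximal tubule cells and many more dots per cell, probably merging into clusters in places. Vehicle blocks should show sparse dots in scattered tubules, and glomeruli should remain largely negative in both. Confidence in the direction is high, although the exact fold change is uncertain, and the design needs no alteration.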